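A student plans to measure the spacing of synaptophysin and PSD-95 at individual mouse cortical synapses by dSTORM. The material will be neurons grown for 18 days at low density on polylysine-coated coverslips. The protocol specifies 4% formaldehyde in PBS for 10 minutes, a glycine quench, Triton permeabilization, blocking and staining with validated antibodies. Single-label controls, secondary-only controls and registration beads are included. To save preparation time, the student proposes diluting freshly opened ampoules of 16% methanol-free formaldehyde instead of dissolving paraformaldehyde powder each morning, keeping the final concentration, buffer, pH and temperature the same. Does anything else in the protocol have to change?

Dissolving paraformaldehyde powder depolymerizes it into aqueous formaldehyde, which is the same fixative supplied in a methanol-free ampoule. With concentration, buffer, pH and temperature held constant, the neurons should undergo the same crosslinking over the same ten minutes. Any reason to alter the later steps would have to come from an additive, deterioration in storage or a difference in the final mixture.

The additive of concern in bottled formalin is methanol, which can affect membranes and fine structure, and these ampoules contain none. Formaldehyde can oxidize and polymerize after opening, but using freshly opened ampoules avoids that prolonged exposure. Adding an aqueous 16% stock to ordinary PBS would reduce the salt concentration by a quarter, yet the student has specified an unchanged final buffer, so that is already covered. If anything, ampoules should reduce the daily variation that comes from heating, dissolving and adjusting the pH of powder preparations.

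The resolution of dSTORM makes small fixation effects worth considering, since shrinkage, residual protein mobility or epitope masking could influence the apparent distance between synaptophysin and PSD-95. Those limitations belong to formaldehyde fixation from either source, however, and the substitution gives no reason to expect them to grow. Low-density neurons on coverslips are exposed to fixative almost immediately, so penetration is not a concern. The glycine has the same amount of aldehyde to quench, and Triton and the antibodies will meet equivalently fixed material. Background, channel crosstalk and alignment are addressed by the secondary-only samples, single-label controls and beads already included. A side-by-side trial would use up 18-day cultures and imaging time without a plausible difference to test.

Nothing else has to change. The student should use the ampoules and keep the existing fixation time, quench, permeabilization and staining.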